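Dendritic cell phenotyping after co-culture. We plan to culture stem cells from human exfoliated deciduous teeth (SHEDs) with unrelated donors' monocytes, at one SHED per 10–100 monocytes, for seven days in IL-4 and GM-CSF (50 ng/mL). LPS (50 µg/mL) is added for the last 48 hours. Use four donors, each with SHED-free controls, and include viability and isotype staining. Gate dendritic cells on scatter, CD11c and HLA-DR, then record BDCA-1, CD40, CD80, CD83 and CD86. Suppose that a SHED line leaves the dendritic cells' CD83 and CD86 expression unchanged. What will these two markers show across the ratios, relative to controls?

Let's follow a monocyte through the week. For five days it sees IL-4 and GM-CSF, loses CD14 and becomes an immature dendritic cell with little CD83 and modest CD86. Then LPS arrives, and within hours it starts raising both markers. At 48 hours both should still be elevated, and a brief, cold harvest and stain will not undo that.

The SHED beside it attaches, divides and experiences the same additions. Could it end up in our gate? Stromal cells can acquire HLA-DR, but the main trigger is interferon-gamma, which should be scarce without many contaminating lymphocytes. Even then, the SHED would also need CD11c and the right scatter, and these stimuli will not give it a myeloid identity. Proliferation could make SHEDs a sizeable fraction of the 1:10 well, but many would have to pass all three criteria to dilute our signal. That is unlikely, and ordinary singlet gating deals with SHEDs stuck to dendritic cells.

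We should also consider how the dendritic cell experiences 50 µg/mL LPS, which is roughly 50–500 times the usual dose. Its response will be saturated, and it may be stressed. However, controls receive the same dose, and our viability stain excludes dead cells and reveals unequal losses. Such strong stimulation could hide weak suppression, so our conclusion applies to this dose, but it would not create a trend from a line that has no effect.

We therefore expect both CD83 and CD86 to stay flat from 1:100 to 1:10, matching each donor's SHED-free control in percentage positive and median fluorescence. Both should sit clearly above isotype, with CD86 high on most cells and CD83 positive on a substantial, donor-dependent fraction. The co-culture-to-control ratios should be close to one throughout.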